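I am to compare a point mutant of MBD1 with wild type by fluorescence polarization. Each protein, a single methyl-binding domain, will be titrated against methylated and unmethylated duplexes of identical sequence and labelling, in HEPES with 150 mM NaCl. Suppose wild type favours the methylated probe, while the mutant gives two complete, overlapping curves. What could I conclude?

Dye effects come to mind first, but the labelling is identical across probes. More interesting is that I would be judging selectivity between two highly charged targets at modest salt. Attraction to their shared charge can hide a real preference, particularly when linked domains hold on together. That is probably why GST-MBD1 with three tandem domains can look indifferent to methylation at 150 mM NaCl, yet distinguish full from hemimethylation at 400 mM with 1.5 µM protein. Labs differ on this, so anyone using that fusion should check it.

My proteins have one domain each, however, and single domains already show some preference at 150 mM. The supposed wild-type result would itself show that this buffer lets a preference through. I will run the titrations as written and fit all four dissociation constants. Overlapping mutant curves would mean that the substitution removes detectable methylation preference under these conditions while leaving DNA binding.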